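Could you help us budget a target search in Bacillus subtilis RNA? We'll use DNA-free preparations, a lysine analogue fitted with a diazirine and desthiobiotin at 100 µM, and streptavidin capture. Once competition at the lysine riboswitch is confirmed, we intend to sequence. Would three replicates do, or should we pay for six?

Genomic carry-over is what most people would ask about, but your preparations are free of DNA.

I'd look instead at the handle that accompanies your ligand while it binds. Anything appended can remove native contacts or introduce foreign ones. A light-driven ion pump, for example, can lose its current when tagged on its tail, and so be scored as inactive.

Your false negative would arise differently, probably from faint tag or linker contacts being crosslinked throughout the RNA pool. Extra replicates would only measure the diminished enrichment more precisely.

Spend first on the probe, since preinstalled desthiobiotin can mask a real target that competes perfectly well. Put a terminal alkyne in its place, crosslink, and only then click on desthiobiotin azide, budgeting for about half to be lost. Check the riboswitch against two unrelated transcripts by RT-qPCR. Then sequence three replicates beside three of a matched diazirine-alkyne control without ligand.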